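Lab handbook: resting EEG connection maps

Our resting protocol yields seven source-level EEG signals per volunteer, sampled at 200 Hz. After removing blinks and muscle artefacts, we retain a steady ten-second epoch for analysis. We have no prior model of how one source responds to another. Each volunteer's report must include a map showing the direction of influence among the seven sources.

Nothing in this protocol guarantees linear coupling. Just a few nonlinear links can make partial directed coherence (PDC) draw a crowded, false map, with errors far from those links. Never submit it without a cross-check.

1. Build the linear map, which resolves influence by frequency. Fit a multivariate autoregressive model at the order favoured by the Bayesian information criterion. Transform its matrices A_m into A(f) = I − Σ_m A_m exp(−2πifm/fs), with fs = 200 Hz. Source j's PDC to source i is |A_ij(f)|²/Σ_k|A_kj(f)|².

2. Screen out chance links using at least 100 phase-randomised surrogates. Survivors may still be false. The model probably substitutes other sources for nonlinear inputs, and because shuffling breaks those substitutes too, they look significant.

3. Build a second map with partial mutual information on mixed embedding (PMIME), because it can capture nonlinear dependence. Include every plausible delay. Using nearest-neighbour estimates, keep choosing the lagged variable that adds most conditional information about each target's future, and stop at an insignificant gain. Score each driver as I(future; its chosen lags | other chosen lags)/I(future; all chosen lags), where I now means mutual information. Draw arrows for nonzero scores.

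4. Compare the number and placement of arrows. This matters most. If PDC gives many more, in very different places, suspect nonlinearity and set its whole map aside, since the errors spread. Favour PMIME for nonlinear dynamics.

5. Ask whether influence is confined to a band such as alpha, because PMIME can fail there and cause the disagreement itself. Use PDC for linear band-limited coupling, although low-frequency links may escape either measure. Write "unresolved" if coupling appears both nonlinear and band-limited.

6. Validate the choice, because laboratories report mixed results and a crowded map can be real. Generate about 100 realisations each of known linear, quadratic and band-limited networks, matching our epochs' length and spectra. Record every edge's detection rate, and confirm that absent edges stay near or below the significance level.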